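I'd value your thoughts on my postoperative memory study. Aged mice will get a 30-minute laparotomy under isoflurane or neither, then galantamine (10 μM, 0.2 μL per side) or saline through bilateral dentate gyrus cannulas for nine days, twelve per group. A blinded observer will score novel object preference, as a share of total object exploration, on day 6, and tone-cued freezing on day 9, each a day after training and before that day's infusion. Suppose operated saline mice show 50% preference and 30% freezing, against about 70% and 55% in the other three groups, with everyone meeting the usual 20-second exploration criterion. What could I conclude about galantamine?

Let me start with the pattern. Operated saline mice are at chance on objects and freeze less, while operated galantamine mice match controls. Unoperated mice gain nothing from the drug, and 55% freezing leaves room to rise, so a general memory boost looks unlikely.

Could this just be sore mice performing badly, and galantamine perking them up? Everyone met the exploration criterion, and preference is a proportion, so sluggishness shouldn't pull it to chance. Inactivity would also tend to increase freezing, the opposite of what you see. And you test roughly a day after the last infusion of only 2 pmol per side, so an acute effect on performance is unlikely. All four groups share the cannulas and handling, too.

So, provided the surgery-by-drug interaction holds up given your scatter, you can conclude that repeated galantamine infusion into the dentate gyrus counteracts the memory impairment following laparotomy under isoflurane in aged mice, bringing both object recognition and cued fear memory to about control levels during treatment.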